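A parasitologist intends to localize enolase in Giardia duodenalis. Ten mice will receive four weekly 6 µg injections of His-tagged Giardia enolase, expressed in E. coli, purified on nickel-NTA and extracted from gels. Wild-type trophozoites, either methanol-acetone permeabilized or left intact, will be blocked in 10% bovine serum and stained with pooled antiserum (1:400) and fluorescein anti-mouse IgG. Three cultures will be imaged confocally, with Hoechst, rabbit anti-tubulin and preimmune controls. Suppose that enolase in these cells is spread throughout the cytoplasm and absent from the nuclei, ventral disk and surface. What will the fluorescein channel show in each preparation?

The fluorescein signal depends on what the mouse antibodies recognize and what they can reach. Four injections of recombinant enolase should raise antibodies against many parts of the protein. Gel extraction favours antibodies to linear epitopes, which are generally accessible after methanol-acetone treatment, so the antiserum should bind the parasite's own enolase.

Could it instead recognize only the tag, or other Giardia proteins? The His tag is a few residues on a protein of more than 400, so it is very unlikely that ten mice would all respond to the tag alone. Any anti-tag antibodies have no tagged target in wild-type trophozoites. The immunogen was made in E. coli and purified by both affinity and size, so it contains no other Giardia proteins. A misleading pattern would require a strong chance cross-reaction that persisted at 1:400 and rivalled the signal from an abundant glycolytic enzyme. Nothing here suggests one, and the preimmune control will reveal any pre-existing reactivity. The rabbit anti-tubulin is detected separately and should not contribute to the anti-mouse signal.

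Access is what distinguishes the preparations. Methanol-acetone opens the membranes and lets antibodies into the cytoplasm. An intact plasma membrane excludes IgG, and there is no surface enolase for it to bind. Confocal sectioning allows the nuclei and disk to be distinguished from the cytoplasm around them.

Permeabilized trophozoites will therefore show diffuse green fluorescence throughout the cytoplasm, with two dark areas matching the Hoechst-stained nuclei, no specific labelling of the tubulin-positive ventral disk and no distinct surface rim. Intact trophozoites will show only background fluorescence, comparable to the preimmune controls.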